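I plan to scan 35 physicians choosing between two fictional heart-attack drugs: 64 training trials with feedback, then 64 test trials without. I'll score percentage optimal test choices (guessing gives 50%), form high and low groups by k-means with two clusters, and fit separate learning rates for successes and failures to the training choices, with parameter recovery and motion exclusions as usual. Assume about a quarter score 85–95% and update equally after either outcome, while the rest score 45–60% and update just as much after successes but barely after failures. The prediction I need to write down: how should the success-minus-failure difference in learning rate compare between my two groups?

K-means with two clusters returns two groups whether or not two exist, so the boundary could be arbitrary. That would matter if scores formed a continuum, with many physicians near the cut and liable to switch labels. Here, about nine score 85–95% and about 26 score 45–60%, leaving an empty gap of 25 points, wider than the spread of either group. The cluster centres should lie near 90% and 52%, putting the boundary at about 71%, and any cut between 60% and 85% would give identical membership. Sampling error over 64 trials is only roughly 4–6 points per person. A third cluster would just subdivide one of these groups, so the choice of two does not drive the comparison.

The groups are defined on test choices and the learning rates come from training choices, so the comparison can be read directly. High performers update equally after both outcomes, which puts their success-minus-failure difference near zero. Low performers have the same success learning rate but a failure rate near zero, so their difference is positive and almost as large as the success rate itself.

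Prediction: the success-minus-failure difference will be clearly larger in the low-performing group and approximately zero in the high-performing group. This will appear as a group-by-outcome interaction, driven by low performers learning less from failures, with similar learning from successes in both groups.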